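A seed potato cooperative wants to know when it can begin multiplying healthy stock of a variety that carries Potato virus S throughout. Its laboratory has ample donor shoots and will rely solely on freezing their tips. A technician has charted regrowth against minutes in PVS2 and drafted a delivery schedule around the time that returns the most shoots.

**Is the schedule realistic?**

Probably not. The best-regrowing treatment likely preserves infected cells, leaving nothing healthy to multiply.

**Which treatment should replace it?**

Prolong PVS2 until just 3–5% of frozen tips produce shoots, trying 120, 135 and 150 minutes at 22°C. Cutting the time, extending it modestly or omitting the freeze is unlikely to remove the virus.

**When can multiplication start?**

Allow at least six months after treating a few hundred tips. Support for this target is slim, so require negative RT-qPCR results at three months and after three more under glass.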